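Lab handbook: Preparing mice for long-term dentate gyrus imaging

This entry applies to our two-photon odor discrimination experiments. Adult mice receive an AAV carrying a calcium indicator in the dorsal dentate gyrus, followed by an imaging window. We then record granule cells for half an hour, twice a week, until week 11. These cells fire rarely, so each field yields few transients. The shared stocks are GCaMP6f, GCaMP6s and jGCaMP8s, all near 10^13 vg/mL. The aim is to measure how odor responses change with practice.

1. **Take the GCaMP6f stock.** The slow indicators reveal more small events, but at high expression in granule cells they can give a mouse generalized seizures. These cells gate excitation entering the hippocampus, and the indicator can raise their excitability, possibly by buffering calcium. Avoiding epilepsy takes priority over detecting every transient.

2. **Find the lowest usable dose.** Test several dilutions in mice with windows for the entire eleven weeks. Seizures usually peak 6–8 weeks after injection, and may start at 2–4 weeks with an implant, so a short or implant-free trial can mislead. Never use a slow indicator without this step. Diluting GCaMP6s about fiftyfold greatly lowers the risk, but image quality at that dose needs checking.

3. **Treat each new construct as untested.** No promoter can be assumed safe. Synapsin-driven vectors, including Cre-dependent ones, can also cause seizures.

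4. **Record EEG, EMG and video for 24–48 hours each week.** Include the pilot animals and GFP controls, which show what surgery and virus do alone. Compute power at 19–23 Hz over 5-second windows in 2-second steps, mark excursions above 2–3 standard deviations, and verify them by eye to reject artifacts. Keep the schedule weekly because seizures mostly fade later, leaving a normal final check.

5. **Review the population trace from every session.** Look for a very large event with a gradual build-up, fast rise, long plateau and decline. This only supplements EEG, since an hour of imaging a week samples very little of a mouse's life.

6. **List affected mice in reports and analyze them apart.** Also image untrained mice at matching times after injection, because growing excitability can resemble an effect of practice.

These rules rest on limited evidence. Some transgenic GCaMP6f lines show epileptiform activity, and retrograde delivery is untested, so monitor those preparations too.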